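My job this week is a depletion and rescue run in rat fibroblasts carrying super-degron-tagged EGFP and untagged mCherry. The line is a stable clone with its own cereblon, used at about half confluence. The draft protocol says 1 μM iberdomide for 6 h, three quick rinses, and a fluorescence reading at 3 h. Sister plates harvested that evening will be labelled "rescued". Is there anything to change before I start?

I needn't worry about a transient plasmid being diluted out, since this is a stable clone.

I'm less comfortable that the dose seems chosen to guarantee the effect, when half the experiment depends on ending it. Beyond saturation, adding more barely deepens a response, but it can make the response harder to stop. The reason is probably carry-over within cells, though that remains a hypothesis.

I know how this goes in mouse lines. Following 0.1–1 μM iberdomide, the reporter looks as though it's recovering at 3 h, then loses ground by 6 h, and a later second wash makes no difference. I don't know that rat cells do the same, or whether three rinses help. But if they do relapse, my only reading will be flattering, and the evening's "rescued" plates will hold less protein than I think. Any lingering consequence of depletion could then look irreversible.

In mouse cells the cure is less drug. There, 10 nM degrades the reporter at almost the same speed, even with wild-type cereblon, and about 70% of baseline is back from 3 h through to 24 h. I'll centre a pilot on that, with 1, 3, 10 and 30 nM for 6 h, each taken through washout. I'll include vehicle wells rinsed the same way and wells left in drug, and read before treatment and at 0, 3, 6 and 24 h after rinsing. A suitable dose should deplete well and show no slide after 3 h. The lowest one that does both goes into the protocol.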